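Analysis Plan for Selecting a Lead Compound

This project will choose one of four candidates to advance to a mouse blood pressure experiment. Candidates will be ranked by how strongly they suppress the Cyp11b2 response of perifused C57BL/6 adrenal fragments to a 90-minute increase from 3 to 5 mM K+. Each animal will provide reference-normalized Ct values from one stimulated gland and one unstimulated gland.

Only female donors will contribute to the ranking. Percent inhibition will be 100 × (1 − mean compound ΔΔCt / mean vehicle ΔΔCt), where ΔΔCt is stimulated minus unstimulated. Females should give a denominator near −1, reflecting a doubling. Males would probably give one near zero, making the ranks meaningless. Since that expectation has limited support, any males will be tested and reported separately. All donors will receive overnight chow below 0.02% potassium, retained without proof that it is needed. Ranking will proceed only after vehicle induction is confirmed.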